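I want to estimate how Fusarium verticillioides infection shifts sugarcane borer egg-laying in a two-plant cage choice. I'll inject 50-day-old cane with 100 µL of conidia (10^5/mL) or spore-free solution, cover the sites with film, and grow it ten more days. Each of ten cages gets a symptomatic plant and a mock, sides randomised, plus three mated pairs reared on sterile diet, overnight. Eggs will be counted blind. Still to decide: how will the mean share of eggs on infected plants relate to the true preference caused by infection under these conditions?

The mean share should estimate the preference caused by infection, with 50% meaning indifference. Moths could instead respond to the injection wound or cage position, but both plants are injected and covered, and sides are randomised. Sterile rearing avoids prior fungal exposure, and blind counting removes scorer bias.

Clumping is the remaining concern. Borers lay eggs in masses, so one female can swing a cage's result. That adds scatter without favouring either plant, so I'll calculate one share per cage and base the confidence interval on ten cages.

The straightforward reading holds: the mean is a fair, if somewhat noisy, estimate of preference for symptomatic infected cane under these conditions.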